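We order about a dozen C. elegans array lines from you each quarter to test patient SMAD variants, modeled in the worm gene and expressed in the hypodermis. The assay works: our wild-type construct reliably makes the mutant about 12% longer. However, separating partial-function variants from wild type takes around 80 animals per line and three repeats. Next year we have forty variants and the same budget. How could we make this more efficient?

I would switch from arrays to single-copy alleles and reserve the full assay for borderline variants. Mosaicism and copy number probably cause much of your scatter, and overexpression can make a weak variant look normal. Your 48 or so lines a year also won't cover forty variants at three arrays each.

1. Pilot the change with wild type, a null and two known partial variants. Single-copy strains usually cost more each, so compare the cost per classified variant before committing.

2. Use CRISPR to edit the endogenous gene, which gives native dosage and the full range between null and wild type. Nearby variants can often share a guide, and ordering injections only and genotyping in house should save money. Keep two independent isolates where possible.

3. Automate the measurements. Image animals 24 hours after mid-L4 at 20°C and use WormSizer or similar software, blind to genotype.

4. Screen about 30 animals per variant on each of two days, in batches of eight to ten sharing wild-type, null and partial controls. If the standard deviation is 5% of length, about 25 animals per group gives 80% power to detect a 4% difference, before allowing for variation between days.

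5. Set cutoffs beforehand and stop early for clear nulls. Give intermediate and apparently normal variants a third day, treating day as a block in the analysis. Call a variant wild-type-like only if its confidence interval excludes a meaningful loss.

If you keep using transgenes, check the promoter, because 12% is a narrow window and doubling it at the same scatter would need about a quarter as many animals. If yours is rol-6 or dpy-7, try elt-3, since collagen promoters can rescue Smad mutants poorly, perhaps because they cycle with the molts. This varies between labs, so compare them with your wild-type construct first. If other tissues are acceptable, the native promoter or added pharyngeal expression may widen the window further.

If expression must stay hypodermal, insert the better hypodermal cassette at one fixed site by recombinase-mediated cassette exchange or MosSCI. If neither single-copy route fits the budget, triage with arrays, normalizing to non-transgenic siblings, and edit only the most important unresolved variants.

Before ordering, use your existing data to compare the variation among animals, lines and days, and subsample it to 30 animals. If lines or days dominate, you can cut back from 80 now with little loss.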